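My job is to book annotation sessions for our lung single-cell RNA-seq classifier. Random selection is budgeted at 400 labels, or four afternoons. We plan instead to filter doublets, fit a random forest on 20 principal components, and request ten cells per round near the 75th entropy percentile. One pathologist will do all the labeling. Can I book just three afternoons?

Disagreement between annotators won't cost us time, since there is only one.

The saving assumes that going partway up a ranking buys part of the benefit of going to the top. But a narrow band can lose the variety of a random draw while also missing the extreme cases, where much of the information probably lies.

Here those would be rare lung types and cells on difficult boundaries. Whatever the reason, on filtered data a 75th-percentile rule trails random selection at equal budgets. Cutting an afternoon would compound the loss, and I'd probably have to call the pathologist back.

So the rule has to change before the calendar does. The doublet filter stays, and each round will request the ten highest-entropy cells, with suspicious ones rejected by inspection. That should beat random, but I can't assume by how much. I'll hold all four afternoons, and release the last only if held-out balanced accuracy meets our target at 300 labels.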